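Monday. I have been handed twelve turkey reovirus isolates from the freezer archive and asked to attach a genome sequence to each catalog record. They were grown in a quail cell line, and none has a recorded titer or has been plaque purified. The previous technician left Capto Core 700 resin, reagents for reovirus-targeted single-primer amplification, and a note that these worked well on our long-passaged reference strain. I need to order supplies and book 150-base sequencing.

What will most of this RNA be? Probably quail rRNA. The resin captures only material under about 700 kDa, and the amplification is not selective enough to overcome the host RNA that gets through. Field isolates from chicken cells typically end up around 1–5% viral. Our reference strain may simply grow to a higher titer, so it cannot reassure me.

The essential purchase is therefore rRNA depletion reagents. In chicken cultures, adding that step usually brings the viral share above half. The evidence is narrow and does not cover quail cells, so I must check that the probes match quail and run a pilot.

1. I will clarify the lysates, give them two rounds of resin, and extract RNA from what stays unbound.
2. Before any reverse transcription, I will hybridize DNA probes to host 18S, 28S and mitochondrial RNAs. RNase H will cut the bound RNA, DNase I will clear the probes, and a bead cleanup will follow. I will skip Benzonase, which adds little to this combination.
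3. I will make cDNA, amplify it and build libraries, starting with a few archive isolates. Mapping their reads to quail and virus will tell me my real viral fraction.
4. I will calculate raw reads per isolate as 200 × 23,500 / (usable read length × fraction passing filters × viral fraction). With 150 bases, two-thirds passing and a provisional 10% viral, that is 470,000 each, or about 5.6 million altogether, plus room for uneven pooling. At 2%, I would need five times as many and still expect failures.
5. I will discard host reads, assemble de novo, and look for ten segments adding up to about 23.5 kb. I want about 30× on each, since a good average can mask an absent segment.
6. If an assembly is oversized, with divergent, well-covered versions of the same segments, I will flag a possible mixture for plaque purification or deeper sequencing.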